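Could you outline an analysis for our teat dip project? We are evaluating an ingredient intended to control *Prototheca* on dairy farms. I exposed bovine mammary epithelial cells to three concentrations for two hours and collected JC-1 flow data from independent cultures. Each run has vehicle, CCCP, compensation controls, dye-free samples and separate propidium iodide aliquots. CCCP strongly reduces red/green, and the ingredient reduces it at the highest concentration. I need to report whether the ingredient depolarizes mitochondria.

You can use the standard interpretation. The concern with JC-1 arises when staining *Prototheca wickerhamii* itself, where limited evidence shows that CCCP can raise the ratio and leave the direction of a treatment effect unknown. You stained bovine cells, and their CCCP response goes the expected way, so that concern does not apply.

1. Apply compensation, exclude debris and doublets, and use consistent gates throughout each run. This keeps differences in analysis from looking like treatment effects.

2. Export red and green intensities for every sample. Subtract the corresponding dye-free values, using ingredient-treated blanks for ingredient-treated cells in case the material fluoresces.

3. Calculate R = corrected red/corrected green. Then obtain F = R(exposed)/R(vehicle), using the vehicle from the same culture and run.

4. Record the CCCP value for each run first. From your description, it will be clearly below 1. Include it in the report, because it supports reading a decrease as a loss of potential.

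5. Plot F against concentration, showing every independent culture and an uncertainty interval. Count cultures as replicates, rather than individual cytometer events. View the two channels separately to confirm the expected loss of red relative to green.

6. Compare the propidium iodide aliquots at each concentration. If membranes remain intact, permeabilization is an unlikely explanation. If many cells are leaky, say that the change accompanies general cell injury and may not be a direct mitochondrial effect.

7. If the decrease holds across cultures, write: "At the highest concentration, the ingredient reduced the JC-1 ratio in bovine mammary epithelial cells, consistent with depolarization and with the CCCP control."

8. To make that a firm claim, confirm the highest concentration with a probe such as TMRE and its own uncoupler control, as you would for any important JC-1 finding.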